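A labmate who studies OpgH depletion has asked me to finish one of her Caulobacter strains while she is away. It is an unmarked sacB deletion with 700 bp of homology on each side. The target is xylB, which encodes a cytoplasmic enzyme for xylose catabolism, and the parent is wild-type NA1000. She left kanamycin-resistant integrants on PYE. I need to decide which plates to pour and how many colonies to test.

Construction medium becomes a concern with OpgH depletion strains and their derivatives, which can be unrecoverable in low-osmolarity PYE and should be made in M2G with inducer. Other envelope mutants deserve similar caution. This job, however, removes a sugar catabolism gene from a parent with normal opgH, so PYE is appropriate.

I'll grow her integrants overnight without antibiotic at 30°C, spread them on PYE with 3% sucrose, and patch for loss of kanamycin resistance. About half should carry the deletion, so checking two dozen with external primers is ample.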